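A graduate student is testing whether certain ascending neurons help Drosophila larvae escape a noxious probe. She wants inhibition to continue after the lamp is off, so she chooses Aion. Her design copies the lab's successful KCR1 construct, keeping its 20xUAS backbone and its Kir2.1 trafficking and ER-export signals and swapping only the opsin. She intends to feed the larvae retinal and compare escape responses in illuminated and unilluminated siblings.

The detail that matters is that the opsin has changed while the 20xUAS backbone and both signals have stayed.

**1. Which construct should she make, and why?**

She should put Aion with its signals in a 5xUAS backbone such as pUAST-attB. The attP2 landing site works, though it is not known to be best. At 20xUAS, this protein can disturb behavior before activation, possibly through dark leak or protein overload, while 5xUAS can silence adequately. KCR1 is a different protein and should still be started from its validated 20xUAS lines. She should not count on a Kv2.1 soma-targeting motif either, since its benefit in mammalian neurons need not carry over to larvae.

**2. Why is a significant difference between siblings insufficient, and what comes first?**

Both groups express the opsin. If both are already impaired, light may still reduce escape, but the difference will underestimate the neurons' contribution. She must first compare retinal-fed, driver-plus-opsin larvae that have had no activating light with driver-only and effector-only controls. If they differ, she should exclude stray light, which slow channels integrate over minutes, then apply closing light and retest. If the deficit survives, she should lower expression.

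**3. How does she settle on a final line?**

She measures escape before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing with 595 nm light. She benchmarks inhibition against GtACR1 or Kir2.1 under the same driver. She keeps the lowest tested expression with a normal baseline, adequate inhibition, and recovery. Only if inhibition stays weak despite sufficient retinal and light should she add UAS copies, using the same landing site and rechecking the baseline. Support for 5xUAS is limited to Aion in one neuron type, so these checks decide what suits her cells.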